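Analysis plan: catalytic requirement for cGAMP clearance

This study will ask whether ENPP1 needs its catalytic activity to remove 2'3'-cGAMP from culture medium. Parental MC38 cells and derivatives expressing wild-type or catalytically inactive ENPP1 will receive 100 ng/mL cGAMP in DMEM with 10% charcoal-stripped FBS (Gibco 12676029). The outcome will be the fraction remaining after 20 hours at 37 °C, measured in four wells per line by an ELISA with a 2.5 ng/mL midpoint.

The customary choice would be light dilution throughout, allowing for degradation by serum. However, cGAMP persists overnight in this medium on parental and inactive-ENPP1 cells, so those samples could exceed the curve.

We will first incubate cGAMP in cell-free, inhibitor-free replicates with and without serum, accepting the lot if neither declines from baseline by more than replicate variation. Loss confined to serum wells will require another lot. With an accepted lot, we will omit protective inhibitor, begin all samples at 1:40, and also assay wild-type samples, where loss is expected, at 1:10 and 1:2.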